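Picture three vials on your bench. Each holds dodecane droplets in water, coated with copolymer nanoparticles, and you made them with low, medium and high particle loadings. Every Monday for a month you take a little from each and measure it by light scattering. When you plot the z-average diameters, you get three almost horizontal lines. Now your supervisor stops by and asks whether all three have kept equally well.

You can't tell yet. Dodecane travels between droplets through the water, and one vial could have grown a second population with hardly a twitch in its z-average. So look at your polydispersities, because a clear climb signals broadening. Then repeat the storage run using an analytical centrifuge, where bigger droplets cream faster and the sizes separate. Lay each week's volume-weighted distribution over the fresh one. Has it widened by more than your replicates differ? Has the mean shifted, or a coarse tail appeared? Rank your vials on those changes, paying most attention to width.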